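The standard yeast wall tests are supposed to reveal whether a mutant's cell wall is weak. Does it burst without osmotic support, is it sensitive to a wall drug, and is its stress signal always on? I read that glycerol retention can produce three yeses, probably by pushing outward on a wall that is actually reinforced.

I also read about mice whose long repeat protein shows up in denatured extracts but with neither of two tissue stains. Possibly it folds so that antibodies cannot recognise it, which would defeat both stains at once. What I take from the pair is that I should count the ways my tests can fail before I count the tests.

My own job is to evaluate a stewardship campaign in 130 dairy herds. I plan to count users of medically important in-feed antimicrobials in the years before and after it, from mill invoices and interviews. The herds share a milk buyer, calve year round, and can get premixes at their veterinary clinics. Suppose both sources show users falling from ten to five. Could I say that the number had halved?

Can I name one event that would fool both? A producer could switch from mill feed to a clinic premix. The invoice would vanish, and the interview might miss the purchase too. Like the unstained protein, use would persist unseen, and like the yeast worker, I would pick the wrong explanation, crediting the campaign for a change of supplier.

So I could claim only at least ten before and at least five after, and two minimums don't establish a decline. I need every clinic's prescriptions and sales for both years, including older prescriptions still valid. I'll link each to a mill delivery, a clinic sale or no purchase, set unfilled ones aside, and recount each year using purchases or reported use from any source.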